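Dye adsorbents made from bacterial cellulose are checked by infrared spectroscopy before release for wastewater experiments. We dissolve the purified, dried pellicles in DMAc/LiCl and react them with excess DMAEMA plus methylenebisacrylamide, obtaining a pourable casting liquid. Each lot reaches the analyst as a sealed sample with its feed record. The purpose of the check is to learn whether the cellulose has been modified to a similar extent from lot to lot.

The 1724 cm⁻¹ band arises from all PDMAEMA esters in a specimen, attached or otherwise, while the 897 cm⁻¹ band comes from cellulose. Casting straight into water captures any crosslinked PDMAEMA particles too. They withstand washing and can multiply the ratio roughly tenfold or more, so lots must be cleared of them first.

1. Mix one volume of sample with four of DMAc/LiCl (about 6.6 wt% LiCl). This thins it without precipitating cellulose. Fully gelled lots cannot be tested this way.
2. Spin at about 1,450 × g for 10 minutes, then filter the supernatant at 10–16 µm. These are the decisive operations, since the particles measure around 30 µm.
3. Regenerate the filtrate in excess deionized water. Leach both product and sediment for five days, replacing the water every other day, to draw out soluble contaminants.
4. Vacuum-dry and scan both. An 897 cm⁻¹ band in the sediment warns that the product may not represent all the cellulose.
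5. Log the product's I(1724)/I(897) and the sediment mass separately, because they can vary independently. The ratio compares lots without proving bonding.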